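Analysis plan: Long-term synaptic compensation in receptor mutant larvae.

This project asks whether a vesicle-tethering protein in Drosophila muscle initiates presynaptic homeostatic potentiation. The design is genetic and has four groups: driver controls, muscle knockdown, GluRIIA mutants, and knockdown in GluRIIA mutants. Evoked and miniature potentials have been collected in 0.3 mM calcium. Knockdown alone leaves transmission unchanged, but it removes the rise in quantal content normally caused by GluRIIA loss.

These measurements arise in two environments. Potentiation is induced over days in the living larva, then expressed in recording saline containing a fifth of the assumed physiological calcium. A synapse unable to express it there will look uninduced, even with a muscle-restricted knockdown and normal baseline. The existing comparison therefore cannot settle initiation.

The primary analysis will use new recordings of all four groups at 1.5 mM calcium, with magnesium fixed. We will use two-electrode voltage clamp because large potentials sum nonlinearly and can conceal deficits.

Each muscle's quantal content will be its mean evoked amplitude divided by its mean miniature amplitude. At each concentration, we will compare each GluRIIA group with its receptor-intact counterpart and reassess baseline release. Discordant outcomes will prompt recordings at 0.5, 0.7 and 1.0 mM.

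Compensation confined to higher calcium will be reported as calcium-sensitive expression. To check acute induction, receptor-intact larvae will receive philanthotoxin or vehicle at 0.3 mM and be recorded immediately at 1.5 mM.

If only controls compensate at every concentration, we will report a requirement over that range, with the stage unresolved.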